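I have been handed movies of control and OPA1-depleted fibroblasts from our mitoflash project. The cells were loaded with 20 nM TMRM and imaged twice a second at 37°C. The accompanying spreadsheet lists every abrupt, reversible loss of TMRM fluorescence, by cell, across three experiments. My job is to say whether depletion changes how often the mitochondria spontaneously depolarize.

These dips arise because TMRM accumulates in polarized mitochondria, leaves when the potential falls, and returns as it recovers. A mitoflash is the matrix alkalinization that usually accompanies such a dip.

OPA1 makes me pause, because losing it can nearly abolish that pH response while depolarizations carry on. Had the spreadsheet come from SypHer, I would need simultaneous TMRM recordings to find the drops and score what fraction flashed. But its entries already come from TMRM. A drop gets counted whether or not the pH responds, so the ordinary rate comparison answers my question.

I will confirm that both groups have enough dye signal, that the threshold reflects baseline noise, and that focus held. Regions dimming in synchrony count once. Then I will divide each cell's count by its recorded minutes, keep the zeros, and compare groups across the three experiments.

Labs disagree somewhat about OPA1's effects, so I will check the rates without assuming they match. My conclusion will cover depolarization frequency only.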